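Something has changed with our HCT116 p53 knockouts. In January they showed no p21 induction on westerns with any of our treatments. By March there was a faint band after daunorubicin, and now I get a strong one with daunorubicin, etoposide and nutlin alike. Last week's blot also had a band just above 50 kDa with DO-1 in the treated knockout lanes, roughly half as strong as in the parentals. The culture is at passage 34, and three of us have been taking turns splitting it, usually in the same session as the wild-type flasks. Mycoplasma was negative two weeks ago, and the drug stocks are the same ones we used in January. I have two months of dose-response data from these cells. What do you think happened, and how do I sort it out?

Wild-type cells have almost certainly got in during shared splitting and expanded. The DO-1 band and nutlin response both indicate functional p53.

1. Retire the culture, saving a pellet. Confirm by PCR across the targeted region (with sequencing for a CRISPR indel), or stain with DO-1 after overnight 10 µM nutlin to count positive nuclei. STR profiling won't reliably distinguish isogenic lines.
2. Thaw a vial from January or earlier, verify it likewise and bank it. Failing that, obtain fresh cells or genotype single-cell clones.
3. Split the lines separately with dedicated media, and recheck monthly.

Repeat the two months of dose-responses, key experiments first, because you can't reliably correct for a changing mixture. Saved lysates can date the contamination, and your colleagues should check their data and frozen vials too.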